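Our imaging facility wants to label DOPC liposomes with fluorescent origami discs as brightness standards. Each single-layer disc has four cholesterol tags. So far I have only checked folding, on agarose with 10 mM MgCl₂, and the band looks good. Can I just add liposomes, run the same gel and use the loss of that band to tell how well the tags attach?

That could flatter your tags, since magnesium makes untagged DNA adsorb too. Salting the incubation may not help once the wells expose it to magnesium again. Spin-filter the discs into magnesium-free 50 mM HEPES, 500 mM NaCl, pH 7.6, which can preserve their shape, and use it for the liposomes as well. Leave magnesium out of both gel and tank, running in 0.5× TAE on ice. Then measure fractional band loss. People's results vary, so first confirm intact discs by AFM and no shift of untagged discs at your top lipid dose.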